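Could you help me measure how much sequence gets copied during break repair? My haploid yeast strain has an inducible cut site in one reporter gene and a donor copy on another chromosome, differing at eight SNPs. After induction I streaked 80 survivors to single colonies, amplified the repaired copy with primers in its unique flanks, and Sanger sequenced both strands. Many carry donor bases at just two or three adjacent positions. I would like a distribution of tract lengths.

Your strain is haploid, so each amplicon represents a single allele, and every donor base is something you have read directly. Runs of two or three SNPs are doubtful in short-read data from diploids, where overlooking one allele makes a heterozygous stretch look converted. That is the reason for requiring about ten markers in such data. Your repaired locus has no second allele to overlook, so score the short tracts as usual.

1. Align both traces to the original recipient and donor sequences, and repeat any that are unclear or disagree.
2. Mark each of the eight positions as donor or recipient.
3. Take the span of the outermost donor bases as the minimum tract length.
4. Take the distance between the nearest flanking recipient markers as the maximum. Leave it open if conversion reaches an end marker.
5. List interrupted tracts separately, along with survivors showing no donor bases.

Plot both length bounds, and plot the fraction of survivors converted at each SNP against its distance from the cut.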